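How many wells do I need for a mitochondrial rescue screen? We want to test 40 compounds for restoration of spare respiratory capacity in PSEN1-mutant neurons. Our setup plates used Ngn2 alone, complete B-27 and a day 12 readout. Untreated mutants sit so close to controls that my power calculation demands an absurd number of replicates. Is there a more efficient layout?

Establish a deficit to rescue before sizing the screen. Your antioxidant-rich supplement may be closing the gap between genotypes, and no layout can reopen it.

Run a new pilot whose primary arm switches mutants and controls to 2% B-27 minus antioxidants on day 5, with feeds every three days. Read plates on days 12 and 20. With your induction, separation may only emerge at day 20. Co-inducing miR-9/9* and miR-124 can bring it forward to day 12, but choose a construct without Bcl-xL, which could also mask stress.

Subtract the rate after rotenone and antimycin A from both the FCCP rate and the last baseline rate, then divide the corrected FCCP rate by the corrected baseline. Base your power calculation on the fraction of the genotype gap you hope to restore and the variation between independent differentiations.

Not every lab sees this effect, so test it with a complete B-27 arm before committing compounds. Check cell counts and maturity too, and describe eventual hits as rescuing vulnerability under reduced antioxidant support.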